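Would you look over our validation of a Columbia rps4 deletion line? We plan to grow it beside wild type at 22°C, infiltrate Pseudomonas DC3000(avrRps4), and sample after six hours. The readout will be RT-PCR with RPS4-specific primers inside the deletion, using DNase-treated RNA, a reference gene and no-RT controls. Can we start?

Genomic DNA is the customary concern, but your DNase and no-RT controls cover it. The design resembles those in which a disabled gene seems unaffected because another delivers the same outcome. In bacterial growth assays, this knockout can resist normally at 22°C, partly through SNC1, yet be fully susceptible at 24°C. Reports are mixed, so anyone measuring resistance should check both temperatures.

Such masking needs a second source of whatever is measured. You are measuring RPS4's own transcript, which neither SNC1 nor any other gene can supply.

Go ahead at 22°C as planned. A correct line should give the reference product but no RPS4 product, while wild type should give both.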